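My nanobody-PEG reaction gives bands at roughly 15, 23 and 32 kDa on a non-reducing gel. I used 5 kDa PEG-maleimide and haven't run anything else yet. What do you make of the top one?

My best bet is a disulfide-linked nanobody dimer, assuming you're coupling through an added cysteine. The 15 kDa band would be unmodified protein and the 23 your mono-PEG product, since PEG runs larger than its true mass. That also puts doubly PEGylated protein near 32, so size alone can't settle it.

Run the reaction with and without 50 mM DTT, heated, beside your starting protein treated the same way. Leave an empty lane between reduced and non-reduced samples, because DTT diffuses. A dimer will collapse to 15 kDa, while a PEG adduct will stay put.

If it collapses, treat the protein with 1 mM TCEP for 30 minutes at room temperature, then desalt into phosphate at pH 6.5 to 7 with 1 mM EDTA. Immediately add a three- to fivefold excess of freshly dissolved PEG-maleimide and allow two hours.

If it stays and is absent from the starting protein, a second PEG has probably attached to an opened internal disulfide or an amine. A large TCEP excess can open that bond even though it's buried, so try milder reduction, such as 5 minutes at room temperature or 15 on ice. Also keep the pH below 7, drop to two equivalents of PEG, and quench with cysteine after an hour.

This batch is probably salvageable either way. Dimer can be reduced and coupled again, and ion exchange usually separates mono-PEG product from the other species.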